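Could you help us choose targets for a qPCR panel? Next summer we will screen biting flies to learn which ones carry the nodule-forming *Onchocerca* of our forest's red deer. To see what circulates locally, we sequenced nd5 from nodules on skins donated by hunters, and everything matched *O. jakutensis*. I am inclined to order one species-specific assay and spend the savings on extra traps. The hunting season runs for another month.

Use that month to examine freshly skinned carcasses before ordering anything. Your target list comes from skins, which take *O. jakutensis* nodules with them but usually leave *O. flexuosa* behind in the back-muscle fascia. The second species could be plentiful, and a single assay would carry that blind spot into every fly result.

Join the hunters before they trim, take deer whether or not lumps are showing, and tag each skin with its carcass. Go over the skin's inner face, particularly the lower back and thighs, then the carcass fascia between shoulder blades and sacrum and over the thighs. Note where every nodule sat, and mark inaccessible surfaces as unexamined.

Identify worms from both sources by morphology and nd5. Compare species by surface, since the pattern rests on little evidence and your hunters may skin differently.

Then build the panel around everything you find. If you can reach few carcasses or none, include *O. flexuosa* anyway, because your present sequences give no grounds for dropping it.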